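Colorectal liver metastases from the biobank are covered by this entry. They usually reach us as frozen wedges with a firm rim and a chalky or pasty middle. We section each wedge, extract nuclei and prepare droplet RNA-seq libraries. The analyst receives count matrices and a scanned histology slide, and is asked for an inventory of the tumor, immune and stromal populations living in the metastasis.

These libraries often come from tissue that was partly dying before resection. Such tissue can yield nuclear profiles rich in mitochondrial RNA, including many malignant ones.

1. Prefer blocks with RIN 7 or higher and save flanking sections, so that degradation and tissue death can be distinguished.
2. Remove ambient signal and doublets, and begin with minimums of 500 UMIs and 300 genes, to exclude debris.
3. Most importantly, accept mitochondrial shares up to about 50% of total UMIs, because the familiar 5% can eliminate most of a wedge. This limit is lightly tested, so also log losses at 5%, 10% and 20%.
4. Apply SCTransform with mitochondrial percentage as a regressor, then cluster. Subcluster any mitochondria-rich group and review lineage, proliferation and inferred copy number, since it can mix tumor and surrounding cells.
5. Seek cleaved caspase-3 staining or a sharply outlined mitochondrial zone in spatial data, because extraction cannot create either.
6. Preserve corroborated populations and delete low-complexity clusters with no lineage. Deliver inventories with and without the mitochondria-rich group, so readers can see what depends on it.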